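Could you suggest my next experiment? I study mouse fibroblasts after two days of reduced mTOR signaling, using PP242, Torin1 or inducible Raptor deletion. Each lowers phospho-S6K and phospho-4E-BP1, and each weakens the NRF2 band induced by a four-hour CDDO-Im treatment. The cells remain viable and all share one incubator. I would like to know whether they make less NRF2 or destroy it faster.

Go ahead with the mechanism. Attribution to mTOR is doubtful when it depends on PP242 alone, because that compound can stop NRF2 induction in HEK293T cells while Torin1, rapamycin and starvation spare it. That pattern suggests another target, however short NRF2's half-life. Findings differ between labs, so each system needs checking, but your Torin1 and Raptor results already supply that check. An mTORC1 contribution is the reasonable reading here.

Prepare control and mTOR-suppressed fibroblasts on your usual schedule. Give each either solvent or 2 μM MLN4924 for the last three to four hours to stop NRF2 degradation. You can use 10 μM MG-132 instead. Blot NRF2, normalize to total protein, and subtract the solvent value from the blocker value within each condition. Compare those gains directly across independent experiments.

A smaller gain in suppressed cells points toward reduced production, and measuring NRF2 mRNA will help separate transcript supply from translation. A normal gain argues against reduced synthesis, so you would then measure turnover in the presence of CDDO-Im. Limit your conclusion to prolonged suppression in these fibroblasts.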